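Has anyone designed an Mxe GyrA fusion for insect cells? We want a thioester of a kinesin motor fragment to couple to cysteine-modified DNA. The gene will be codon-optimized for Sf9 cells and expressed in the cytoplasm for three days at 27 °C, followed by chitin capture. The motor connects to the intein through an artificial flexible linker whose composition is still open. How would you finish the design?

Most people would first worry about a bacterial intein's codons in an insect host, but your optimized gene takes care of that.

I'm more interested in the long stay that a self-cutting molecule will have in water before you collect it. Under those circumstances, the variants that perform best when triggered are often the ones that leak most beforehand. Ranking them by triggered performance hides the cost of storage.

Your storage vessel is the Sf9 cell, and the leak is hydrolysis at the residue just before the intein. The usual recommendations, Lys, Arg and Gln, can lose 40–50% in bacteria at 25–37 °C. I suspect that three days in insect cells could be costly too, though that needs measuring. You would make motor that can never couple to DNA, and might decide that the host expresses it badly.

Start with Gly in that position. It has a name for sluggish thiolysis, but in bacterially expressed flexible linkers it can combine losses below about 10% with good thioester recovery. Even there the evidence is mixed between labs, so build an alternative junction alongside it.

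Sample a small culture daily and run thiol-free gels, blotting for the chitin-binding domain if the bands are faint. Free intein accumulating relative to fusion would indicate early cleavage. Harvest when intact fusion per liter is highest, and keep thiols out of the lysis and binding buffers. Cleave in 200 mM MESNA with strong HEPES buffering at pH 7.4 for at least 12 hours at room temperature. Finally, check the beads for leftover fusion, confirm the +124 Da product, and test that the coupled motor still moves.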